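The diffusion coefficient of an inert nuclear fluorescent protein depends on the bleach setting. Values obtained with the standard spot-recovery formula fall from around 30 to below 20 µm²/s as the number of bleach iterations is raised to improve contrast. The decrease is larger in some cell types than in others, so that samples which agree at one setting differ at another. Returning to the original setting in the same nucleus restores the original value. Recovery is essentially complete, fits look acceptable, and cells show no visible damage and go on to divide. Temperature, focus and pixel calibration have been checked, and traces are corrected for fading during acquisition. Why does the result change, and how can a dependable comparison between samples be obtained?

The likeliest cause is diffusion during the bleach, possibly compounded by a small slow pool. At 30 µm²/s, molecules travel about 3.5 µm in 100 ms, so extra iterations create a wider depleted zone. This refills more slowly, and the standard formula, which assumes an instantaneous bleach of the nominal radius, underestimates D while still fitting well. Longer bleaches also deplete more of the nuclear pool, so the bias varies with nuclear size and shape as well as mobility. Any slow molecules stay in the beam and bleach more deeply, so even a few percent can lower the fitted D further, and unequally between cell types.

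To confirm the spreading, compare radial profiles in the first postbleach frame, divided by the prebleach image. They should widen with iterations. If they don't, test for reversible photoswitching by bleaching a whole nucleus and watching for returning fluorescence.

For comparisons, use one iteration at high power, ideally under 20 ms, and image a small region immediately. Gain contrast by averaging about ten shallow bleaches per nucleus. Simulate the actual bleach duration and imaging delay within the nuclear boundary, matching the measured postbleach profile. Substituting the measured effective radius into a formula designed for it is a useful first correction, including for existing movies.

Whether free fluorescent protein has a slow pool is disputed, so fit one component first and average the residuals across nuclei. Add a slow pool only if it removes a reproducible mismatch, often in the earliest frames, then compare the fast D and slow fraction separately.

Trust the comparison once D stops depending on iterations and spot size in every cell type, since identical settings alone do not equalise the bias. If your scanner is too slow, use FCS in dim cells or brief photoactivation.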